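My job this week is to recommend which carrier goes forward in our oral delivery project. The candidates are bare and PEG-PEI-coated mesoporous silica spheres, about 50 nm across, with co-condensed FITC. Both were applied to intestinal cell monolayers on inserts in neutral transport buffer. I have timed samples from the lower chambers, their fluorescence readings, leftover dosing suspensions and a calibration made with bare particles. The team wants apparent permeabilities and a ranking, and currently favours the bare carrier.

Ordinarily I would put every reading through the one calibration, but that assumes equal brightness per mass of silica. Adsorbed PEG-PEI can make these particles roughly 5 to 20 times dimmer, enough to reverse our ranking. Positive surface charge might suggest brighter fluorescein, but it doesn't describe the embedded dye's surroundings, which PEI may acidify. I'll plan for twentyfold with spheres this small. The evidence for that figure is thin, so I need our own value.

1. I'll read both formulations at equal silica concentration and one gain, using a bare control given the same incubation and washes. Relative brightness is R = (coated − blank)/(bare − blank). I'll also check the wash supernatants for dye, repeating a small coating if they were discarded.
2. I'll make a separate standard series from each dosing suspension in transport buffer, with blanks.
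3. I'll bring samples, standards and blanks to 1 M NaOH and rock them overnight. This and the separate standards matter most: dissolution puts all the dye in one alkaline environment, while the standards account for differing dye content.
4. I'll read at about 490 nm excitation and 520 nm emission, then calculate concentration = (signal − blank)/slope with each formulation's own slope.
5. I'll measure R again after digestion. Movement towards 1 points to the dye's environment, while a remaining gap suggests dye loss.
6. I'll calculate cumulative transported mass Q, allowing for withdrawn samples. Apparent permeability is (dQ/dt)/(A × C₀), where dQ/dt is the slope over the linear period, A is insert area and C₀ is dosing concentration.

Digestion counts all dye, so a small signal below the cells could be leaked label. I'll keep the ranking provisional until an independent method confirms that particles crossed. Cell images won't supply an uptake ratio either, even with R, because intracellular pH changes brightness again.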